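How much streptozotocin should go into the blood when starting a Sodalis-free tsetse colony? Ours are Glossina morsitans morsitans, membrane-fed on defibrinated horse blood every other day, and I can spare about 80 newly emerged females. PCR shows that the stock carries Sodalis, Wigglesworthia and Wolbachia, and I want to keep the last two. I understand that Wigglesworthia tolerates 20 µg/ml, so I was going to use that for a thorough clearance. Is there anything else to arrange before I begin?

Reports that Wigglesworthia tolerates a dose come from measuring bacterial density in treated flies, which leaves the ovaries unexamined. Between 2.5 and 20 µg/ml, that density holds steady while the ovaries waste away, probably through direct toxicity. Deposition ends after one cycle, so your 80 females would leave 80 larvae at the very most.

Use 0.5 µg/ml instead, at every feed from emergence and throughout pregnancy. Mothers then keep reproducing, and you look for clearance in their young. Mate them at three to four days, and track larvae per surviving female beside an untreated cage until at least the second deposition. Don't skip that count, as the dose has only one colony's evidence behind it.

Store each cycle's pupae separately and discard none. Test the emerging flies by exochitinase qPCR and microaerophilic culture, including untreated positives. Compare Wigglesworthia and Wolbachia copies per host genome with controls of the same age. Then breed cleared cohorts together without antibiotic, verify the next generation and retest fortnightly.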